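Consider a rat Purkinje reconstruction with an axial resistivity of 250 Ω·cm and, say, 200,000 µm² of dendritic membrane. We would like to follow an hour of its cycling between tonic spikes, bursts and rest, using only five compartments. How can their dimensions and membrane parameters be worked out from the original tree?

Parallel branches add their cross-sections, giving a merged radius of √(Σrᵢ²). Their lengths are averaged as Σ(lᵢrᵢ)/Σrᵢ. Three such cylinders therefore make a short dendrite, and this model then has no tonic phase, even with added load.

The assumed step is that shortness ties the somatic and dendritic spike generators too closely, which is the probable cause. It suggests spending the remaining compartment on a long, narrow, active link between soma and chain. Begin with length 400 µm and diameter 3 µm, giving area πdl ≈ 3,770 µm².

If the three cylinders have area A in µm², membrane conservation gives C = 200,000/(A + 3,770). Apply this multiplier to dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities, recalculating as dimensions change. Fit potassium accumulation separately to the full tonic duration, starting from its rate coefficient over C. Link and refit together restore the cycle qualitatively.

The algebra does not fix the final length, and bursting in neocortical pyramidal models can fail on either side of a suitable range. Tune against all three phases at 250 Ω·cm, lengthening for absent tonic spikes and searching both ways for absent bursts.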